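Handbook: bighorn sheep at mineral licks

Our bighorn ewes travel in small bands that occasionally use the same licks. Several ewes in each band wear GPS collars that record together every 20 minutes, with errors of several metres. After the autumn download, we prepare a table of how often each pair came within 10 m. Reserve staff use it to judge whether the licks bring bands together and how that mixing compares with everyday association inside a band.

Every GPS fix contains error, so a fitted track need not pass through it. Fitting ewes separately can therefore reveal brief meetings between bands while pulling real companions apart.

1. Fit a continuous-time movement model per ewe and predict at shared one-minute times. Measure displacements from the fixes, because a few metres matter at this threshold.
2. Score each 20-minute block once if any separation is within 10 m. Summing minutes would inflate the comparison with raw counts.
3. Above all, put each pair's raw and predicted daily rates side by side. Count new, vanished, stronger and weaker links within and between bands. Band-mates can lose more than they gain, since one displacement can last an entire block.
4. Examine predicted distances at recorded contacts to locate erasures. Give staff the raw rates too wherever these occur, and use predictions to map rare meetings.
5. Rerun with 5 and 15 m and other fits. Thin simulated tracks of ewes travelling together and count missed and false contacts, because performance in tight bands remains uncertain.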